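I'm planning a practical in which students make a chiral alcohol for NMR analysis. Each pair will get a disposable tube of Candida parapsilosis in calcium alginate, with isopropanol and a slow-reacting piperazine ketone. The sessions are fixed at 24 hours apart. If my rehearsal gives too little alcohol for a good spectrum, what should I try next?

Look at the part of the recipe that seems to be mere packaging. A substance that sets a gel also becomes part of the catalyst's environment, and any effect on rate shows most when a slow reaction meets a fixed deadline.

Your students have both, so calcium could cost them product and persuade you to drop a usable exercise. For this yeast, setting the gel with zinc can raise conversion of sluggish ketones markedly, piperazines included. Nobody has established why.

Try zinc first, since its drawback emerges only over repeated cycles and your tubes are used once. Drip the slurry into chilled 2% zinc chloride to make 1.5–2 mm beads. Give them the full 12-hour cure, then three washes in 50 mM Tris, pH 7.5. Rehearse beside an otherwise identical calcium tube, and compare conversion and enantiomeric excess at 24 hours.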